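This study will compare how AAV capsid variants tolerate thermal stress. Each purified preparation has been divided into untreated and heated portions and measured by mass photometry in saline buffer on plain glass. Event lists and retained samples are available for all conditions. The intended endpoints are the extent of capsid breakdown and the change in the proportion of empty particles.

Adhesion will be assessed before any breakdown is scored. Reversible capsid contacts can bring spurious counts below 2 MDa, and heating suppresses these for VP1/VP2-containing rAAV8 but not for VP3-only particles. A simple count could therefore rank stickiness instead of stability. Because the mechanism is inferred, each variant will be checked separately.

1. We will plot signed histograms for all portions and compute U = unbinding/(binding + unbinding) from mirrored capsid windows. Values near 0.5 mean reversible contact, and values near zero mean sticking.
2. Counts from −2 to 0 and 0 to 2 MDa that both follow U will be flagged as probable artifact. Blanks lack capsids and untreated portions adhere differently, so neither will be subtracted.
3. Fragment assignments will require slower species in sedimentation velocity at 230 and 260 nm. Genome-sized peaks must disappear with nuclease to count as free DNA.
4. Empty and full populations will each be tracked against spiked pBR322 on APTES-coated glass, since selective loss of full capsids mimics ejection. Absorbance removed by low-speed centrifugation will estimate aggregation.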